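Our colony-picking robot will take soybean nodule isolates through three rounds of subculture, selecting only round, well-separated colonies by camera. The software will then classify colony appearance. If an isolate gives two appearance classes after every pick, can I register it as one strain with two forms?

That entry could give two bacteria one name. They can persist together through single-colony transfers, and a camera cannot count a colony's founders.

Vortex a colony at full speed for five minutes in buffered sodium deoxycholate, diluted enough that both classes survive. This has worked after ordinary purification failed, though vortexing alone might do. Plate dilutions, allow at least a week, then replate and BOX-PCR fingerprint several colonies per class. Mark purity as unresolved meanwhile, and register two organisms if the classes breed true and reproducibly differ in fingerprint.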